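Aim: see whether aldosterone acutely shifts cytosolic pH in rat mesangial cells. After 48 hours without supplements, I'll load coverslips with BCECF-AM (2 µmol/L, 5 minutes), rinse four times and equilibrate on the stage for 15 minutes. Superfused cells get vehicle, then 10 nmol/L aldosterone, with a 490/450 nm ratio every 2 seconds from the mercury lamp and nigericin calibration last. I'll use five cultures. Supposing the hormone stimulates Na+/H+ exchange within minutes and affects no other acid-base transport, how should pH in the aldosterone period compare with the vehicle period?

After 48 hours without supplements, the cells are quiescent but retain working Na+/H+ exchange. Five minutes in 2 µmol/L BCECF-AM is a light load, and the small amount of acid released by ester hydrolysis is readily cleared. Rinsing may briefly disturb temperature and pH, but 15 minutes on the stage should allow substantial recovery. The cells should thus enter the vehicle period near their resting pH, with acid extrusion balancing acid loading.

They then experience continuous flow and repeated illumination. Because aldosterone always comes second, drift could be mistaken for a response. Dye leakage and bleaching largely cancel in the ratio, although not perfectly, and light damage would tend to acidify the cells. To conceal or mimic the response, drift would have to reach roughly 0.05 to 0.1 pH unit within a few minutes. That is unlikely in settled cells with attenuated, shuttered excitation, and it would show as a slope during the vehicle period. A hormone response should instead appear as a change in slope after the switch, which a vehicle-only run of equal length can confirm. Nigericin comes after the measurement, so it cannot affect these cells beforehand, provided it is cleaned from the chamber and tubing between coverslips.

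When aldosterone arrives, the stimulated exchanger exports protons faster while other transport is not directly altered. The pH rises until the exchanger slows at the more alkaline value and the fluxes balance again. Bicarbonate, if present, would add buffering and reduce the shift without reversing it.

Cytosolic pH should therefore be higher during aldosterone than during vehicle, seen as a rising 490/450 ratio that begins within minutes and approaches a new plateau. A rough expectation is several hundredths to 0.2 pH unit. Block by an exchange inhibitor such as EIPA would confirm the mechanism.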